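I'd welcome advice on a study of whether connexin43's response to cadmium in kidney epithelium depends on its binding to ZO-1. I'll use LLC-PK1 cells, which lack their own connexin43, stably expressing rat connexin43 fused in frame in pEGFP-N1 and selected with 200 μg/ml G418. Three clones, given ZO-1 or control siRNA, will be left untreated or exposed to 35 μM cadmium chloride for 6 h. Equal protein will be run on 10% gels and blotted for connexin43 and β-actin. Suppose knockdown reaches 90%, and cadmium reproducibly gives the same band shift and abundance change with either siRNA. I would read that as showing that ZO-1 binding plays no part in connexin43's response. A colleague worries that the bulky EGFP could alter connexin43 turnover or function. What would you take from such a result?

I first want to know whether there is any binding for the knockdown to remove. An in-frame fusion in pEGFP-N1 puts EGFP on connexin43's C-terminus. ZO-1's second PDZ domain recognises the last few residues of that tail, ending in DLEI, and needs the free carboxylate of the terminal isoleucine. Extending the chain removes that carboxylate. Untagged connexin43 could still recruit ZO-1 to mixed channels, but these cells have none.

So I expect direct binding to be essentially absent with either siRNA. Matching cadmium responses would then appear whether or not ZO-1 matters to the normal protein, and all three clones share the defect. I could worry that the remaining 10% of ZO-1 is enough to do the job, but that hardly matters when its binding site is blocked.

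As for the colleague's concern, I doubt bulk alone would undo the study, since the fusion generally traffics, becomes phosphorylated and forms channels. The tag's position is what matters here, and even a tiny epitope there would cause the same problem.

I would conclude only that the fusion's band shift and abundance change tolerate ZO-1 depletion, leaving open whether binding shapes native connexin43's response. To test that, I'd express untagged connexin43, with a separate fluorescent marker if needed, confirm its association with ZO-1 by co-immunoprecipitation, and repeat the knockdown. I'd also compare it with an untagged mutant lacking the final isoleucine, which removes binding while sparing ZO-1's other functions.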